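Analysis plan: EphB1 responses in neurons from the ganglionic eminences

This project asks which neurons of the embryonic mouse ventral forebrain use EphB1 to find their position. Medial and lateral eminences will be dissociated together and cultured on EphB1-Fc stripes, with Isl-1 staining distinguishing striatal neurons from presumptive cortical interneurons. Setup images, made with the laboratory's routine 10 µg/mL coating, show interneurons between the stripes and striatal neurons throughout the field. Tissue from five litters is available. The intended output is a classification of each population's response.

**Primary condition.** Classification will rest on stripes coated with 50 µg/mL EphB1-Fc, preclustered with 80 µg/mL fluorescent anti-human IgG. Every litter will also be plated on the routine coating of 10 µg/mL with 30 µg/mL antibody. No population will be labelled unresponsive from the routine coating alone. Holding cells in place can demand more protein than repelling them, so interneuron avoidance does not validate that dose for striatal neurons.

**Controls and culture.** Each coating will have its own equimolar Fc control at the same antibody concentration. Stripes will adsorb for 30 minutes at 37°C before being overlaid with laminin and poly-L-lysine. Cells will be plated at about 750 per mm² and fixed after two days.

**Outcome.** Soma counts will be divided by the corresponding on-stripe or off-stripe area. Preference will be D_on/(D_on + D_off), with 0.5 representing an even distribution. Populations will never be pooled, because accumulation could mask avoidance. The litter will be the unit of replication.

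**Decision rules.** A dose will be accepted only if its control remains near 0.5. Values reliably below control will be classed as avoidance, and those above it as accumulation. Accumulation confined to the higher dose will count as a response, and the dose resolving both behaviours will be carried forward. For any population that remains uniform, we will measure Src phosphotyrosine 418 on and off the stripes. A difference will prompt a further increase in protein.

**Interpretation.** Accumulation will be called arrest only if time-lapse recordings show that cell type halting on the stripes, since endpoint positions could also reflect attraction or adhesion. Loss of accumulation with 5 µM Src activator would provide further support.

**Limits.** These concentrations have limited support and differ in clustering ratio, so we will infer neither a threshold nor an optimum. Both will be retested whenever the lot or surface changes.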